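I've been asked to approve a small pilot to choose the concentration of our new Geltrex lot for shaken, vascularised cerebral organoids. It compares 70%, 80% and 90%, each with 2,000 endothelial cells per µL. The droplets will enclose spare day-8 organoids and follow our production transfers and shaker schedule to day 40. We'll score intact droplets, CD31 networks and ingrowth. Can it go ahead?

A small trial is standing in for the real thing, which makes me ask what it leaves out. Trials mislead when they omit a partner or load that decides performance. Endothelial cells tested alone on a plate make 80% gel look useless and never reveal how fragile dilute gel is.

But these droplets contain organoids and get our normal handling, so neither is missing. Each can act as a temporary carrier, delivering cells to the tissue as it degrades, and weak ones will have their chance to break. Centring on 80% is sensible too, as 60% already breaks easily. I'll approve the pilot as written and choose from its results.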